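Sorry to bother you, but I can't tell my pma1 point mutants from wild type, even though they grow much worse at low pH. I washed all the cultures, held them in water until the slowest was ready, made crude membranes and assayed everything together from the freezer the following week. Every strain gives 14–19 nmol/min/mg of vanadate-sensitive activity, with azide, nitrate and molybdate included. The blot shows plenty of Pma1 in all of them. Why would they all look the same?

The likeliest reason is that the wait in water and the frozen storage left you measuring mostly background. Without glucose, Pma1 drops to its basal state within minutes, and freezing crude membranes can make the remainder undetectable, even in glycerol. Your 14 to 19 nmol/min/mg could all come from other vanadate-sensitive ATPases, such as the ABC transporter Pdr5, which azide, nitrate and molybdate don't block. Your blot wouldn't show this, because the amount of protein doesn't change.

Check your existing membranes in parallel wells with no inhibitor, 400 µM vanadate and 40 µM oligomycin. Oligomycin inhibits that background but spares Pma1, so subtract the oligomycin-sensitive rate from the vanadate-sensitive rate. This assumes your strains have no oligomycin-resistant transporter variants. If the difference lies within replicate scatter, Pma1 is undetectable and the run says nothing about your mutants.

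Next time, stagger the inoculations or harvest each culture as it reaches the same mid-log density. Wash and split each one, then incubate half with 2% glucose and half without for 10 minutes at 30 °C. Collect quickly and freeze in liquid nitrogen, with no further water wash. The frozen pellets can wait at −80 °C for the slowest strain. Lyse cold with protease inhibitors, and assay the membranes that day.

Try this on wild type alone first, looking for a severalfold increase with glucose. Assay at pH 6.5 with about 2 mM MgATP, since activation raises ATP affinity and shifts the pH optimum upwards. Assaying at pH 5.7 with saturating ATP can hide much of the difference.

Storage losses vary with conditions, so compare fresh and thawed portions of that wild-type prep before relying on snap-frozen, single-use aliquots in 20% glycerol at −80 °C. Check that your corrected signal is well above replicate scatter and doubles with twice the protein. If it remains marginal, enrich plasma membranes on a sucrose step gradient.

If wild type activates well and the mutants still match it, they may have a trafficking or proton-coupling defect. Crude membranes include Pma1 stuck inside the cell, and ATP hydrolysis doesn't prove pumping. Compare glucose-induced acidification of the medium by washed cells, which needs only a pH meter, and check localisation. If your strains carry a repressible wild-type PMA1 copy, also confirm that it was shut off long enough, as leftover enzyme would mask the mutants.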